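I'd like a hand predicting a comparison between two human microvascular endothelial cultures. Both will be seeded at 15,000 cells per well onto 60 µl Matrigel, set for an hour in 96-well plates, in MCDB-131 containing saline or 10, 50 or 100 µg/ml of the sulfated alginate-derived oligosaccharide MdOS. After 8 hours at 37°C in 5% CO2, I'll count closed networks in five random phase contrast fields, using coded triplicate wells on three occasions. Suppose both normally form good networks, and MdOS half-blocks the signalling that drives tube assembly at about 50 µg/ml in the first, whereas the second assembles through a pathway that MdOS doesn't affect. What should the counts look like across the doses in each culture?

If this comparison misled despite healthy saline wells and coded counting, the likeliest hidden step would be MdOS acting on the matrix. A sulfated oligosaccharide could occupy heparin-binding sites on laminin and weaken attachment, reducing networks in both cultures independently of signalling. Saline wells could not reveal that. However, the effect would have to overcome abundant integrin-binding sites on a thick gel that has already set, which is unlikely at these doses.

Matrigel might also take up MdOS and lower its free concentration. Diffusion into 60 µl of gel would dilute it by roughly a third if the overlay were 100 to 150 µl. That could shift the curve modestly if the stated potency refers to free compound, but would preserve the contrast.

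The first culture should therefore show progressively fewer closed networks. Assuming simple inhibition and counts that follow signalling, rough expectations are 80 to 85% of its saline count at 10 µg/ml, 50% at 50 µg/ml and 33% at 100 µg/ml. The decline may be steeper, because one broken connection opens a loop. The second culture should remain near its own saline count at every dose.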